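A virologist would assume that leaving an inhibitor in throughout infection is the most thorough test of it. From my reading, it needn't be. A drug that blocks acidification of cell compartments can spare final yield on that schedule, yet cut it sharply when introduced during rapid replication. Possibly cells compensate, or the sudden pH shift does the harm.

What I take from this is that coping with a long-standing challenge says little about coping with a new one.

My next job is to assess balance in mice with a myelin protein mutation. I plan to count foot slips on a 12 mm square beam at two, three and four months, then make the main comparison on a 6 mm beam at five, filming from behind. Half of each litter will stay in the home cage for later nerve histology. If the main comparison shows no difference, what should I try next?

By then beam walking will be a long-standing challenge. My monthly crossers resemble the continuously treated cultures, and nothing in the plan resembles the sudden addition. If mutants learn where to put their feet, I'll underestimate their impairment. And whereas I could wash out a drug, I can't wash out a skill.

On the rotarod, a few sessions for both genotypes may be enough to hide a deficit throughout a different, demanding protocol. That rests on one line, so for beams it's only a suspicion. To check, I'll borrow the home-cage littermates before histology and run them on the narrow beam beside the experienced mice, at one age. Assigning the halves at random now will let me test whether genotype and experience interact. Masking should leave a wider gap among the newcomers. Until then, I'll write only "no difference detected after three earlier beam sessions".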